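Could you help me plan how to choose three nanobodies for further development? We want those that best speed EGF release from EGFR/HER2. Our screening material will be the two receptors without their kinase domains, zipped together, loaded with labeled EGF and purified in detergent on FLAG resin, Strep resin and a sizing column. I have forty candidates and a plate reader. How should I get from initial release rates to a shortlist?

A quick ranking could promote a nanobody that acts mainly on EGFR homodimers. Those can represent about half the dimer particles in cryo-EM of material made your way, despite the zipper and all three columns. The share in solution may differ, so work from your own screening batch.

1. Deplete an aliquot with excess resin that captures only HER2, run blank resin alongside, and blot the unbound material for both receptors. If EGFR leaves with HER2 but passes the blank, you can rank directly.
2. If plenty of EGFR remains after complete HER2 removal, size it by gel filtration to distinguish dimer from monomer. Dissociation during capture could supply either.
3. Obtain the batch's EGFR:HER2 molar ratio, R, by quantitative mass spectrometry. For a pool of just the two dimers, the heterodimer fraction is f = 2/(R + 1).
4. Run every candidate, and a buffer control, against EGFR homodimer under identical conditions.
5. Assuming independent contributions, calculate k_hetero = [k_batch − (1 − f) × k_homo]/f from initial rates per dimer.

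Advance the three that raise the corrected rate most.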